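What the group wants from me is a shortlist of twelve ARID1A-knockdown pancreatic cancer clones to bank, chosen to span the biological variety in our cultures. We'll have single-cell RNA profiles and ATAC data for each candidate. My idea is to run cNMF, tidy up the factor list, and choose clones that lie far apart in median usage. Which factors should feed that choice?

The tidying shapes my shortlist. In these cultures, a recurrent factor with weak coexpression and no leading pathway captures real differences, so dropping it hides variety I'm meant to bank. It doesn't define a subtype, either.

I'll keep it and compare it with factors from 30 refits of independently shuffled genes, expecting its top cells to be less alike. For outside support, its usage should track clone ATAC peak entropy, allowing for depth and mean accessibility. I'll choose twelve clones spanning low to high usage of this factor as well as the coherent programs.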